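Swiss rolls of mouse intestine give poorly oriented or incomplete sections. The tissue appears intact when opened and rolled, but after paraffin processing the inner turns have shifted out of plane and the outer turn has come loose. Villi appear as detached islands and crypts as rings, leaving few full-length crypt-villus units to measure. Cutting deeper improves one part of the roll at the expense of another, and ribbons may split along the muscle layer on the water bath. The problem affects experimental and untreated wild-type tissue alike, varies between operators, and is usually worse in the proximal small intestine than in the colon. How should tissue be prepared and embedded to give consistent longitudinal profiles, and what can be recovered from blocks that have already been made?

The likeliest cause is rolling unfixed tissue, which contracts and shifts during processing. Splitting suggests incomplete infiltration or an overheated bath.

1. Flush 8 to 10 cm lengths with 50% ethanol and 5% acetic acid to stiffen them, then open along the mesentery and flatten.
2. Roll around a toothpick with edges aligned, leaving room for long proximal villi, and pin through.
3. Fix in formalin for 24 hours and process in deep cassettes on an overnight schedule.
4. Unpin at embedding and press the spiral face flat. Cut chilled blocks at 5 µm and float at 40°C.

Melt, reinfiltrate and re-embed tilted or splitting blocks. Internal twisting will persist, so cut levels 100 µm apart and measure only complete units from matched regions. If proximal rolls still fail, embed flat-fixed strips on edge.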